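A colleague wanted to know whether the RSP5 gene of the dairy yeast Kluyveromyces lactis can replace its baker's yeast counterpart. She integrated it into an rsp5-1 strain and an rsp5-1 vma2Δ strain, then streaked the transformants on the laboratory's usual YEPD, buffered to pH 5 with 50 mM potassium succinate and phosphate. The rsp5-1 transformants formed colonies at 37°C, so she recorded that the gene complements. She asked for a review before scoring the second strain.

A temperature is restrictive only on a particular medium. YEPD buffered to pH 5, chosen because V-ATPase (vma) mutants grow best on it, lets rsp5-1 cells grow at 37°C with no added gene. Her colonies would therefore be expected even if the construct did nothing. The medium also suppresses glc7-12, an allele of an essential phosphatase gene, so the effect is not peculiar to ubiquitin ligases.

Her second strain is more informative. Either allele combined with a vma deletion grows very poorly on these plates at 37°C, which leaves a defect to rescue. She should proceed as follows.

1. Spot wild type and empty-vector rsp5-1 cells on buffered and unbuffered YEPD at 25°C and 37°C. Mutant growth at 37°C only with buffer indicates suppression. Growth on both media calls for checking the strain and incubator. Score complementation where the empty-vector control fails, which should be on unbuffered YEPD.
2. Put wild type, both single mutants and the double mutant on the same pH 5 plates, beside the transformants. Use independent spores isolated at 25°C, and confirm vma2Δ by poor growth at pH 7.5.
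3. Express fitness relative to wild type, and multiply the two single-mutant values. The double mutant should fall well below this product at 37°C. A fully complementing gene should bring it back to about the level of vma2Δ alone.
4. Before claiming that a particular function is restored, assay it directly, for example by measuring ubiquitination of the proton pump Pma1 with vma2Δ shifted in parallel. If Pma1 stays at the surface, use FM 4-64 uptake to exclude a general endocytosis block.

The evidence for suppression is qualitative and limited to two alleles, and the mechanism is unknown. The first step will settle whether it occurs in her background. Until then, complementation remains unproven.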